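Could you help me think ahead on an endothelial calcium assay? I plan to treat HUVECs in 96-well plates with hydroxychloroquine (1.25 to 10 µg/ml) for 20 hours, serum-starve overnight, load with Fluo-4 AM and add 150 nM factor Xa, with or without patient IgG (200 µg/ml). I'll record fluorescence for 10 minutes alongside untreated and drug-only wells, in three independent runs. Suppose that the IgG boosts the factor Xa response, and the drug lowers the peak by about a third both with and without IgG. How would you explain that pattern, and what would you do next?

Factor Xa cleaves protease-activated receptors, triggering IP3-mediated calcium release, which Fluo-4 reports in cells intact enough to retain it. Could 20 hours of drug simply be killing cells? Your doses are roughly 3 to 30 µM, which HUVECs generally tolerate for a day. Dead cells also hold little dye, so expressing peaks as background-corrected F/F0 largely cancels modest cell loss. Toxicity is an unlikely explanation for a drop of a third.

I'd read the pattern as hydroxychloroquine dampening the underlying Xa response, with the IgG's amplification intact. If IgG raises a response from 100 to 150, the drug takes those to about 67 and 100, leaving the same 1.5-fold boost. That gives no evidence of a specific action against the antibody.

Next, compare the IgG fold enhancement across drug doses, using runs as replicates. Then locate the inhibition with PAR1 and PAR2 agonist peptides and histamine. Reduced Xa responses alone would point to receptor cleavage, reduced peptide responses to the receptors, and reduced histamine responses too to shared calcium signalling.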